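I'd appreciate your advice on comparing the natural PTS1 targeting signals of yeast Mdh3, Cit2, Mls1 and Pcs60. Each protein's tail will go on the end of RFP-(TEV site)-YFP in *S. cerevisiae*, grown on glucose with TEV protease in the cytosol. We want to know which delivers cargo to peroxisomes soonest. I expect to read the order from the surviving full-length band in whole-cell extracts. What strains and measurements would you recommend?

Build the comparison around the location of RFP. A cut made before import leaves RFP behind in the cytosol, but a cut made afterward cannot remove it from the peroxisome. Whole-cell bands lose that distinction, and quick and slow tags can appear cleaved to the same extent. Support for that is slim, amounting to an unmeasured blot of one construct, but it makes band strength a poor thing to rely on untested.

1. Add two benchmarks, the basic three-residue PTS1 and its faster, enhanced version.
2. Make each reporter strain without protease and with protease under pREV1, pRPL18B or pTDH3. The last two supply roughly 12 and 140 times as much as the first.
3. On a confocal microscope, divide RFP brightness in peroxisomes by that in the cytosol. Expect about an order of magnitude between the benchmarks under pTDH3. Order your tails by this number, without converting to a percentage, which would require assuming an organelle volume.
4. Attach each tail to VioE-YFP in protease-free cells making cytosolic VioA and VioB. Quantify prodeoxyviolacein by HPLC against matched *pex5Δ* cells. Use pRPL18B for VioE, where the basic tag leaves about a third of the pigment and the enhanced tag hardly any. Under pTDH3, the basic tag has no detectable effect.
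5. Share benchmark cultures at zero, intermediate and high protease between imaging and a promptly quenched, quantitative western. Rank with bands only if the intact fraction follows peroxisomal RFP.

Is this certain to resolve your four tails? No. Imaging and pigment both separate the benchmarks, whatever explains the similar bands, but natural signals could lie much closer together. Replicate cultures will show how small a gap you can detect. Report the RFP order wherever pigment supports it, and call the remaining pairs unresolved.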